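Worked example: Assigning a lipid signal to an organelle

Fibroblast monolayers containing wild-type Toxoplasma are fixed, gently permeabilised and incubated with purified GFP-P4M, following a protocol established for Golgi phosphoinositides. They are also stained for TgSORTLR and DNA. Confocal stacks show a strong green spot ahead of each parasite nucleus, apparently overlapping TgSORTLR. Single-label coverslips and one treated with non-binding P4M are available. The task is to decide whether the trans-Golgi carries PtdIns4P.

A lipid probe can reshape the compartment it reports if it binds while the cell is still moving membranes and cargo. Thus tachyzoites that strongly express P4M often accumulate undersized vesicles of dense granule cargo in a Golgi-like spot, probably because the probe withholds PtdIns4P from its usual partners. Such experiments call for weaker or dimmer probes and a comparison of cargo with probe-free cells.

In this example, P4M was added to cells that were already fixed. Granule maturation had stopped before the probe arrived, so it could not have built a vesicle cluster. Its high affinity is simply useful for staining, and standard colocalisation analysis applies.

1. Inspect the non-binding control at the same settings as the sample. It should lack the spot, showing that the signal depends on lipid binding.
2. Use the single-label coverslips to exclude bleed-through, and confirm that the channels are aligned and unsaturated.
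3. Select parasites using the DNA and TgSORTLR channels, so that the green signal does not bias the choice. Treat dividing cells separately, since the Golgi duplicates.
4. Subtract background and outline each parasite. Exclude the host cell, whose own Golgi also contains PtdIns4P.
5. Calculate the Pearson coefficient between P4M and TgSORTLR within each outline, and draw an intensity profile through the spot to see whether the peaks coincide.
6. Repeat on independent preparations and summarise the results by preparation.

If the overlap is consistent and the controls are clean, report PtdIns4P at the trans-Golgi, within the resolution of the microscope. There is no reason to discard well-stained cells or change to a weaker binder. As with any lipid stain, fixation and permeabilisation affect which membranes are preserved and accessible, so a lack of signal elsewhere does not show that the lipid is absent there.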